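Identifying high-running bands of a yeast-secreted protein

When Pichia pastoris secretes His-tagged κ-casein, a disordered protein, at pH 3, some truncated fragments run above the intact protein's calculated mass on reducing SDS-PAGE. O-linked mannose slows them, so judging by mobility overestimates their length. A fragment can appear at about three times its polypeptide mass and twice that of the whole protein, though this is not a correction factor.

Nickel capture does not prove that a band carries the tag. Tagless fragments of the N-terminally tagged protein copurify on Ni-NTA even in 6 M guanidine with 25 mM imidazole washes. They may bind through a native histidine cluster or be disulfide-linked to tagged pieces, but neither explanation has been shown. Do not rule out tag loss because your protein lacks a histidine cluster.

To check a band, run reduced eluate on anti-tag and anti-target blots beside a similar amount of tagged control.

- If it shows target but no tag, suspect truncation and sequence it.
- If it shows both, verify the untagged end.
- If you cannot run the blots, report apparent mass and leave length unassigned.

Also stain a gel of concentrated eluate. It can reveal small fragments, including one carrying the tag, that blots of unconcentrated supernatant miss.

The following methods are workable for characterizing the bands, though not proven better than alternatives. Constructs tagged at opposite ends let you probe each end. For N-terminal sequencing, transfer to 0.2 µm PVDF in 10 mM CAPS, pH 11, with 10% ethanol at 100 V for one hour. Sequence the major bands, including the highest, and allow for mixed starts. Multiply the number of residues from the observed start to the construct's end by roughly 110 Da to estimate the maximum polypeptide mass.

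To detect glycans, use PAS carbohydrate staining and digest about 2 µg of protein with 0.45 units of jack bean α-mannosidase at 37 °C for 18 hours. Include untreated and enzyme-only lanes. A downshift supports mannosylation, but digested bands can remain smeared, so do not read length from them.

If purifying with protease inhibitors leaves the pattern unchanged, suspect cleavage before purification. Sequence again after a protease knockout, since a similar pattern can hide a different cut.

Whether this behavior extends to other proteins, other yeasts or another culture pH is not established. Mobility remains a reasonable rough guide for ordinary unglycosylated proteins. For a secreted, disordered protein, call a band full length only when you have evidence for both ends.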